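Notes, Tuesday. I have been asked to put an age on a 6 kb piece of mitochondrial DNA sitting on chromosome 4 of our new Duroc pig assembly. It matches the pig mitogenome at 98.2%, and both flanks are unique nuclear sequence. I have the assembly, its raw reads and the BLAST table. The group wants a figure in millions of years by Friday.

The flanks tell me where this insertion is, but I still need to trust its interior. Assembly or polishing can apparently substitute bases from abundant mitochondrial reads, so a 90% copy reads as 98% and dates about fivefold too young. That cause is inferred, and most loci are fine, so I will test mine. I will find the same flanks in independent pig assemblies, align each insert to one doubled mitogenome and compare identities. If they agree, I can date it. If ours is several points higher, I will first rebuild it from raw long reads anchored in the flanks.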